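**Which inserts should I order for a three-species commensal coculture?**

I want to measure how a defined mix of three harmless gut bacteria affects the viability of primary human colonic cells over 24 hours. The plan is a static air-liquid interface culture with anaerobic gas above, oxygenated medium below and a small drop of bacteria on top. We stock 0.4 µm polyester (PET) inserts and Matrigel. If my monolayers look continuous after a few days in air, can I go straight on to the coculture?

**Best answer**

Looking good in air won't tell you whether the support is adequate. On Matrigel-coated 0.4 µm PET, these cells develop damaged patches once the gas turns anaerobic, and a day with even the probiotic *Lactobacillus rhamnosus* GG leaves many dead and few attached. You could blame your community for a failure of the support. Start with 8 µm PET carrying an anchored, dried collagen I film. The film is essential, since cells won't reach confluence on that membrane without it.

1. Plasma-treat 8 µm PET (100,000 pores/cm²) for 5 minutes, then apply 5% aqueous 3-aminopropyltriethoxysilane for an hour.
2. Wash, apply 1% glutaraldehyde for 30 minutes, and air-dry.
3. Gel 200 µL of neutralized 1 mg/mL collagen I on it in a 12 mm mold for 30 minutes at 37 °C.
4. Unmold, dry at 40 °C for at least 5 hours, and rinse with water.
5. Mount on an oxygen-impermeable insert, disinfect, rinse, and coat with 1% Matrigel.
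6. Grow cells for six days submerged and four at the aerobic interface. For all interface stages, use Advanced DMEM/F12-based medium with 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin conditioned medium giving 20 ng/mL Wnt-3a.
7. In an anaerobic chamber, inoculate (1,000 colony-forming units in 100 µL is workable) and plug the insert. Return it to a normal incubator with the basal side oxygenated, alongside bacteria-free controls on the same support.

**Follow-up: Is that certain to work with my mix?**

No. You can rely on it to keep the sheet intact for a day with *L. rhamnosus* GG, but the benefit isn't established for mixed communities. Take both supports through anaerobic culture and 24 hours with your mix. Compare live-cell coverage over the whole membrane, because the dead fraction of attached cells misses those already lost. Then order for the support that keeps more living epithelium.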